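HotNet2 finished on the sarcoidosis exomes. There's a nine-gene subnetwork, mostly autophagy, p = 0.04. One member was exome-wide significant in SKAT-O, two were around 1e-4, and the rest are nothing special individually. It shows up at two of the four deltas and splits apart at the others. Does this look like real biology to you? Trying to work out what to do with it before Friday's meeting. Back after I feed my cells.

It could be real, but I would present it as one significant gene with a tentative autophagy module around it. Autophagy is plausible in sarcoidosis, and splitting at higher deltas is normal. However, one hot gene can pull in neighbours that ranked well by chance, and neighbours tend to share a function anyway. HotNet2's p-value also describes the number of subnetworks of at least a given size, rather than your particular nine genes, and 0.04 is weak if uncorrected for the deltas and sizes examined.

Before Friday, I would do these in order:

1. Rerun with the top gene's heat set to the network-wide median. If the others still cluster, the module has support of its own. If they scatter, it depends on that hit.
2. Check carrier counts, reads, ancestry and batch for the top three genes, since a few bad calls can produce those p-values.
3. Check how many genes received heat, since a long list lets noise join modules. If you included 50 or more weak genes, rerun with heat only on those at FDR < 0.5 (or the top 20 if fewer pass) and see which members remain.
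4. Try a second interaction network and see whether the top three stay together.

If it holds up, propose rerunning the whole pipeline, including gene selection, on about 1,000 case-control label permutations, then testing the fixed gene set in an independent cohort, with and without the lead gene. Retesting it in your own samples would be circular.

If it falls apart, you still have an exome-wide hit to bring to the meeting, provided its calls are sound.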